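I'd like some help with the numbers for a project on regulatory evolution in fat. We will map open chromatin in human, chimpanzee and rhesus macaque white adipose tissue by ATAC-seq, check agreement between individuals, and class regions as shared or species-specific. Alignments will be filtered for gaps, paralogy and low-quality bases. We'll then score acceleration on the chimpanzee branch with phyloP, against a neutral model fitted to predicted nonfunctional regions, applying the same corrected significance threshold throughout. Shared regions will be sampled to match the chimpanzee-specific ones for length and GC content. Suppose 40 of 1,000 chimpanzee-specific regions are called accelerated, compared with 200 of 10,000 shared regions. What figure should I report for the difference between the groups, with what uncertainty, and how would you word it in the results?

Let's put up the proportions first: 40 of 1,000 is 4%, and 200 of 10,000 is 2%. The ratio is 2.0, and the standard error of its logarithm is the square root of (1/40 − 1/1,000 + 1/200 − 1/10,000), or 0.17.

Now, does phyloP suit this material? It was developed on mammalian alignments and relies on correct orthology, a reasonable neutral rate and enough substitutions to count. Our filtering and fitted model address the first two. The third is thin, since a 500 bp region collects only roughly three neutral substitutions on the chimpanzee branch. We will therefore detect only strong acceleration, but length and GC matching give both groups similar sensitivity. That limits the absolute percentages without manufacturing a difference.

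Could the choice of test create the enrichment? Another test would certainly move some borderline regions. To erase our result, though, it would have to remove about half the chimpanzee-specific calls while sparing the shared ones. With one model and one threshold applied to matched groups, we have no reason to expect that, and naming the test defines what we measured.

We also need care over the cause. Acceleration can reflect positive selection, locally higher mutation or GC-biased gene conversion, and stronger constraint on shared regions could contribute to the gap. These matter for a claim of adaptation, but they leave the measured difference intact.

So we report a ratio of 2.0 and write: "Chimpanzee-specific open regions were more often accelerated on the chimpanzee branch, as scored by phyloP, than length- and GC-matched shared regions (40/1,000, 4.0%, versus 200/10,000, 2.0%; ratio 2.0, 95% CI 1.4–2.8; difference 2.0 percentage points, Newcombe 95% CI 0.9–3.4; Fisher's exact P < 0.001)."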